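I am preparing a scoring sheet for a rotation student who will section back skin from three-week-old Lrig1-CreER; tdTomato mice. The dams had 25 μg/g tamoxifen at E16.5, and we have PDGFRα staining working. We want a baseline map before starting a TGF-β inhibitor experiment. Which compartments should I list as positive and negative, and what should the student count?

Use graded expectations, and above all do not list reticular dermis as negative. That would fail your best-induced animals.

Check efficiency in one pilot litter first. If labelling is sparse, expect mainly dermal papilla and arrector pili. If it is efficient, add papillary dermis, abundant sheath cells and reticular fibroblasts, with occasional Sca1+ cells in largely unlabelled fat. Those expectations come from small adult samples, so measure the reticular fraction afresh at three weeks. Uninduced mice provide your leakiness control.

Have the student record the proportion of PDGFRα+ cells that are red, by mouse and compartment. Provide separate columns for sheath, interfollicular fibroblasts, mature adipocytes and fat stroma, and match hair cycle stage.

Validate markers at this intermediate age. By adulthood, Sca1 is the useful deep marker, Dlk1 protein is absent, and CD26 has lost its papillary specificity.

For the inhibitor work, include identically induced vehicle controls, since TGF-β inhibition can yield labelled adipocytes. If you need to distinguish lineages, add Dlk1-CreER at E16.5, expecting lower dermal label in adult telogen.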